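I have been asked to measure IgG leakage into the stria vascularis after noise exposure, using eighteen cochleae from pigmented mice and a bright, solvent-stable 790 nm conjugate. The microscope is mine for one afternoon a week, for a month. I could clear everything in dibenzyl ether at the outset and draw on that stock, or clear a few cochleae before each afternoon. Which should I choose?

One big batch appeals because the handling is uniform. But it leaves the tissue soaking for very different times, and I will be calling all the light in one channel IgG. Whatever else a sample contributes at that wavelength gets counted too. I remember that bacterial spores nearly devoid of dipicolinic acid can seem full of it by ultraviolet absorbance, because some unidentified substance absorbs in the same place.

My equivalent would be an intact stria that shines anyway. I could report leakage in a healthy ear, and the conjugate's stability would be no defence, since it says nothing about the tissue.

The particular fact I need is that the stria turns fluorescent after one to two weeks in dibenzyl ether, at 647 and above all 790 nm, and can become brighter than real labelling. No mechanism is known. Small batches it is, each imaged within a week. About three days ahead I will begin alcohol dehydration, followed by three hours in two parts dichloromethane to one part alcohol, two 15-minute dichloromethane washes, and about a day in dibenzyl ether, with no rocking. Waiting cochleae can sit dark at 4 °C in PBS with azide. That hold is untested, so each batch gets a control without conjugate.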